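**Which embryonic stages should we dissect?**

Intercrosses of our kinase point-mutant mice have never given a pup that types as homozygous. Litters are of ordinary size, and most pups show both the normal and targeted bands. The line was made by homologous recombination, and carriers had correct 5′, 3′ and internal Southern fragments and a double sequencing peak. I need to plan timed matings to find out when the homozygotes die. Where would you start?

**Best answer:** People usually work backwards through gestation, but that assumes homozygotes would lose the normal band. If targeting left a normal copy within a tandem duplication longer than your Southern fragments, your validation would still pass, and living homozygotes would type as heterozygotes.

Before dissecting, measure the locus in your two-band pups by quantitative PCR that detects both versions. Copy number is 2 × (pup target/reference) ÷ (wild-type target/reference). Values of three and four indicate heterozygotes and surviving homozygotes carrying a duplication. If every pup has two, go ahead with timed matings.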